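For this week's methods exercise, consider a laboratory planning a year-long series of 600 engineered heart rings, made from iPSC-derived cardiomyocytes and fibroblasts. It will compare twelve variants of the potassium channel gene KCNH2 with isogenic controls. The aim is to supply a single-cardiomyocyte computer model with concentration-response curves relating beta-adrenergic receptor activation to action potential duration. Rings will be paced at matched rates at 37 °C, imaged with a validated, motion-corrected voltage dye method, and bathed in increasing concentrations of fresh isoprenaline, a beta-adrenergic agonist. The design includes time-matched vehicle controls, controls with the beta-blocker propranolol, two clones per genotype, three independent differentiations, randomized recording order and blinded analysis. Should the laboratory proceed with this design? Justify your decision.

The decision turns on whether a curve measured in a ring can reasonably describe the cell in your model, so start with the drug entering the bath. Isoprenaline oxidizes, but it is supplied fresh. It then diffuses into a small tissue and acts directly on receptors. There are no nerves whose distribution or transmitter release could make stimulation patchy, so at equilibrium the cardiomyocytes should experience approximately the bath concentration. That is an input a single-cell model can use.

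Once the receptors are activated, the cells would tend to beat faster, which would itself alter action potential duration. Matched pacing removes that confound. They also contract harder, which could distort an optical trace, but the method is validated and corrected for motion. As the concentration series proceeds, dye effects and rundown could accumulate, and the time-matched vehicle rings reveal those. Propranolol tests whether the response runs through beta receptors. Some desensitization is possible, but it belongs to any sustained agonist response, and all genotypes receive the same exposure.

The fibroblasts deserve a thought because the model omits them. They can load cardiomyocytes electrically, and the camera averages over many coupled cells. However, the model needs a representative cardiomyocyte response, and averaging similarly stimulated cells is a reasonable way to obtain one. Variants and isogenic controls also share the same tissue construction. It is well known that iPSC-derived cardiomyocytes are immature, which limits extrapolation to adult hearts, but that does not undo the comparison between genotypes.

Finally, the recordings become curves gathered over a year. A peculiar clone or batch could imitate a variant effect, which is why two clones and three differentiations matter. Randomized order keeps recording drift from tracking genotype, and blinding protects the measurement of duration. Even with a separate control for every variant, 600 rings allows about four per clone per differentiation.

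None of these objections exposes a mismatch between what is measured and what the model needs, and I am fairly confident the design will deliver it. The laboratory should proceed as planned.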